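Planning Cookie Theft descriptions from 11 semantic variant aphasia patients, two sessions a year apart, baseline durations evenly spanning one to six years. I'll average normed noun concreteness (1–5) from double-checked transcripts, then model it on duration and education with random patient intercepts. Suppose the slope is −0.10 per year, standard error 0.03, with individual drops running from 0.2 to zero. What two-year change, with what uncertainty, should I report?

Your slope draws on two sources of information: differences between patients spanning five years of duration, and changes within patients over one year. If these disagreed, the pooled slope could misrepresent progression. Here, though, individual drops run from zero to 0.2, with a midpoint of 0.1, matching the fitted annual decline. Unless most patients cluster at one extreme, there is little room for a serious mismatch. You can confirm this directly from the mean paired change.

The other concern is whether the decline runs out before two years have passed. Picture-description nouns might start at roughly 4.5, while vague substitutes such as "thing" score around 3. A decline of 0.1 per year uses about 0.6 points across your entire observed range of one to seven years, against roughly 1.5 points of available room. A further 0.2 is therefore unlikely to hit a floor. Patients with no drop need not have plateaued either: with roughly 20 to 30 nouns per description and a spread of perhaps 0.5 among their ratings, sampling noise is around 0.1 per session, enough to hide a year's decline. Two years also fits comfortably within the durations sampled, although nobody is followed for that long.

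Report an estimated mean change of −0.20 concreteness points over two years, with a standard error of 0.06, since both the slope and its standard error double. Using roughly ten degrees of freedom gives a 95% confidence interval of about −0.33 to −0.07, which you can refine with your model's small-sample degrees of freedom. Describe it as an education-adjusted average that assumes linear decline and comes from visits one year apart. The interval describes the group mean, and individual patients' changes will vary more widely.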